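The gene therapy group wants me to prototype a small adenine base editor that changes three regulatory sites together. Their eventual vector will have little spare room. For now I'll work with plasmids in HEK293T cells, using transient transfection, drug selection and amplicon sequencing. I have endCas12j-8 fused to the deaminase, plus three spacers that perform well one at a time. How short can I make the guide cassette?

I should write the cassette as one U6 promoter and three spacers, each behind a direct repeat, and add nothing between them. That is where I save the space.

Going by purified Cas12j, I'd have spent some of it on tRNAs or ribozymes, because guide processing in vitro uses the RuvC site that my editor has switched off. But endCas12j-8 editors hit all three sites from such an array in transfected HEK293T cells, so I can expect mine to.

What about the far end? With one HDV ribozyme there, an array does about as well as individual guides. Without it I still get efficient editing, possibly with some loss. Size is my priority, so it stays off. I'll benchmark against my three single-guide plasmids combined, using identical editor and total guide DNA, and read any consistent drop at a target base as the array's price.

This performance isn't established for low-copy delivery or the group's therapeutic cell type, where separate guides remain reasonable. For the HEK293T prototype, the minimal cassette goes into cloning this week.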